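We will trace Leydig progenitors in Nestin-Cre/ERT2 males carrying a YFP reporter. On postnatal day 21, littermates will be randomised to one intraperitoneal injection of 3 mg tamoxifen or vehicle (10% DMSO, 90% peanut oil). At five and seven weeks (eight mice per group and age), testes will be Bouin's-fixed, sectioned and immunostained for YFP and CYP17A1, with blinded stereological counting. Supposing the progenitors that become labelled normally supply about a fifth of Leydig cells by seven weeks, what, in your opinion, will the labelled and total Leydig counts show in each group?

Vehicle mice should have almost no labelled Leydig cells and a normal rise in total numbers. Tamoxifen mice should have YFP-positive Leydig cells, but probably fewer CYP17A1-positive cells overall, especially at five weeks, and their labelled share need not be a fifth at seven.

Equal totals would require tamoxifen to do nothing except activate Cre. However, 3 mg in a weanling of roughly 10 g is about 300 mg/kg, a large dose of an estrogen receptor modulator whose active metabolites persist for days. It arrives just as adult Leydig precursors are proliferating and differentiating, processes sensitive to both estrogen signalling and luteinising hormone. Delayed development is therefore likely, although its size and the recovery by seven weeks need measuring. Reduced CYP17A1 expression could lower the counts further.

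Randomisation and blinding will help reveal this effect, but every traced testis will have been exposed, so the labelled fraction may misrepresent normal development. I would pilot lower doses and include tamoxifen-treated Cre-negative littermates, comparing Leydig totals, testis weight and hormones with vehicle controls.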